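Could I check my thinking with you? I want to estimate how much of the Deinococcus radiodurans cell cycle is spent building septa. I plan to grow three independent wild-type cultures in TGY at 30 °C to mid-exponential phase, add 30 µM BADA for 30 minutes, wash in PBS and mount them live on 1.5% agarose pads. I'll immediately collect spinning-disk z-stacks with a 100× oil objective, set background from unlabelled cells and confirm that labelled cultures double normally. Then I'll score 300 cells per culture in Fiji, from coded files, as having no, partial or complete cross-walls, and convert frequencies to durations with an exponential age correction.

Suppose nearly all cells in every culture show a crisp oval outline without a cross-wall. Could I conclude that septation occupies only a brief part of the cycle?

Let us start with what makes a cross-wall visible. BADA must cross the outer envelope, reach the septum and be attached to peptidoglycan by transpeptidases. A dark interior could therefore mean either that there is no septum or that a septum is present but unlabelled.

Deinococcus makes the second possibility serious. It has an unusual, multilayered envelope, and BADA carries a fairly bulky, hydrophobic dye. The probe could lodge in the outer layers, or label the accessible peripheral wall while reaching septa poorly. Either would give us a crisp oval. Unlabelled cells only measure autofluorescence, and normal doubling only shows that the probe is tolerated, so neither control establishes that we can see septa.

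Now suppose septation really were brief. This organism normally grows as pairs and tetrads, with daughters remaining joined by a shared wall. Rapid construction would make partial septa rare, but completed cross-walls should still be common. With a doubling time of roughly 100 to 150 minutes, around a quarter to a third of cells would have been born during the labelling period alone, and their new walls should be bright. Finding almost no cross-walls suggests that each oval may be the outside of a pair whose partition we cannot see.

The other explanations are weaker. These cells are roughly two micrometres across, so confocal stacks at this magnification might miss the earliest ingrowth but should resolve complete walls. Some septa could finish during washing and mounting, but they would then appear complete. The age correction is appropriate, although it cannot repair misclassified cells.

I would not conclude that septation is brief, and I am fairly confident that this pattern signals a high risk of undetected septa, though less sure of the mechanism. Make one change by counterstaining the same live cells with Nile Red, a membrane-permeant dye, in a spectrally separated channel, and scoring septa from that. Membrane partitions inside empty BADA outlines would show that the labelling missed them.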